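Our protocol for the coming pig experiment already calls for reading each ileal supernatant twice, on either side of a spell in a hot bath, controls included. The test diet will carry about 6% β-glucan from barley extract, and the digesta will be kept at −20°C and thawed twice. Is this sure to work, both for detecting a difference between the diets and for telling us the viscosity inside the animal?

You can expect it to separate the diets, but it cannot guarantee a gut value. The reason follows from how the readings arise.

Let C and T be the control and test viscosities after storage, thawing and 10 minutes at 12,000 × g, read at 20°C and 129 s⁻¹. For this material, T/C is near 1.

After 10 minutes at 80°C and cooling, the control becomes C′ ≈ 2C. The test sample becomes T′ = kC′, where k ranges from several to almost a hundred, depending on the basal diet.

It follows that T′/C ≈ 2k, which mixes the extract's effect with the thickening that controls also undergo. The proper comparison is T′/C′ = k, within one basal diet.

The fresh, unheated viscosity F appears nowhere in these relations. Heat could be recovering lost viscosity or creating it anew. To connect them, divide a few fresh samples from each diet, and take both readings immediately and after storage. A stored reading represents F only if they agree.

Keep your protocol, add those divided samples, and report both readings.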